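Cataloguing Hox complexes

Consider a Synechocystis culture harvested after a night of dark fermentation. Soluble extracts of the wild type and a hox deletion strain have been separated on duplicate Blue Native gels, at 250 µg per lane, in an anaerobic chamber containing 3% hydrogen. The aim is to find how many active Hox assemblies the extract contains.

Count the bands under pure hydrogen. The chamber delivers roughly thirtyfold less of this substrate, which also helps reactivate the enzyme, so even a dominant assembly can go unseen there. Seal one gel in anoxic buffer containing 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and maintain that atmosphere until no further bands emerge. Record all bands absent from the deletion lane. Because the evidence is only qualitative, stain the duplicate equally long in the same dye under chamber gas to check which forms need more hydrogen.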